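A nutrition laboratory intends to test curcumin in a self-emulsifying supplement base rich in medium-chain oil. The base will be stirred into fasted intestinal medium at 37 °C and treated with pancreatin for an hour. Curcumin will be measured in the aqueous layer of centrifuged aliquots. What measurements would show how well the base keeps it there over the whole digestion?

Begin with what an aliquot contains. Centrifugation divides the compound among aqueous phase, oil and precipitate. Setting aside any degradation,

aqueous amount = total amount − amount in oil − amount precipitated.

The final aqueous value would have to be the minimum if transfer ran only outwards. Nothing in this balance requires that, because material can also return.

Return does occur. When a lipid-rich medium-chain formulation of tolfenamic acid's decyl phenylalanine ester salt is digested, drug enters a dense oil and some precipitate within minutes, and most is aqueous again at an hour. Two high readings at the ends are thus compatible with either steady solubilisation or a deep trough. The pattern is not established for curcumin, and telling the possibilities apart takes readings in between. The procedure follows from that need.

1. Since the loss can be fast, withdraw aliquots at 5 and 15 minutes, as well as just before enzyme and at 60 minutes. This choice matters most, because no later calculation recovers an unsampled dip.

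2. Since digestion would continue in the tube, inhibit lipase as each aliquot is taken.

3. Since separation determines what counts as aqueous, use one spin throughout, such as 9,800 g for 15 minutes at 37 °C.

4. Since dense oil settles just above the pellet, keep it out of the pipette. Otherwise its contents will be counted as aqueous.

5. Since added liquid lowers concentration without any change of phase, multiply each result by its overall dilution factor, covering enzyme, titrant, inhibitor and assay preparation.

6. Since single readings scatter, replicate the run and compare each early value with both ends.

If either early value is clearly lower than both, the endpoint misses a trough, and the base should be described using that low value too. Keep an early aliquot in subsequent digestions, starting with about 5 minutes and moving it as the curcumin profile indicates.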